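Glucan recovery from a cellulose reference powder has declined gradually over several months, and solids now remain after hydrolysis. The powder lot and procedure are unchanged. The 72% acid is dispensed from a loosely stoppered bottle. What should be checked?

Check the acid concentration first. Sulfuric acid at 72% absorbs moisture from the air, and losing a few percentage points impairs its ability to dissolve crystalline cellulose. That would explain both the gradual decline and the residue.

Weigh a known volume at 20 °C. The density should be about 1.634 g/mL, whereas 70% acid is about 1.61 and 65% about 1.55. Alternatively, titrate a diluted aliquot, expecting 12.0 mol/L in the original. Then hydrolyze the reference in duplicate with old and fresh acid. If fresh acid restores recovery and clears the solids, replace the stock and keep it in small, tightly capped bottles, checking density monthly.

If both leave solids, verify that the dispenser delivers the full volume, that the bath is at 30 °C by an independent thermometer, and that stirring breaks up every lump. Next, check with a logger that the autoclave load holds 121 °C for the full hour. If the solids disappear but recovery remains low, remeasure the powder's moisture and prepare fresh calibration standards.

Normal sugar recovery standards do not clear the acid, because they are already soluble and bypass the dissolution step. Review sample results obtained since the decline began, and rerun those that matter, since glucan may be understated and acid-insoluble lignin overstated by an amount that varies between materials.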